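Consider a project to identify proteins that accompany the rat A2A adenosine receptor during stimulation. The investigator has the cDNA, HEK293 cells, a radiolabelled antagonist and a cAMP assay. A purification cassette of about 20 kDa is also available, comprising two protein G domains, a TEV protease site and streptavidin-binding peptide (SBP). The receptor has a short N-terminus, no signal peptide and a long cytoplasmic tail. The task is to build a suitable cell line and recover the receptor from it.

Begin with the cassette on the N-terminus. The tail looks roomier, but it lies on the side of the membrane where G proteins and regulators bind. On human A2A, placing this cassette there makes the agonist about 20-fold less potent, probably by impairing Gs coupling. Antagonist affinity stays normal, so a binding assay gives false reassurance. The N-terminal fusion signals like wild type, even though the receptor has no signal peptide.

1. Join the promoter, Kozak sequence and start codon, two protein G domains, TEV site, SBP and complete receptor with its own stop codon. SBP will then remain attached after cleavage.
2. Isolate about three stable clones, together with untagged controls. Determine Kd and Bmax by antagonist saturation binding. Pair lines of similar expression, since spare receptors can mask weak coupling.
3. Record full cAMP concentration-response curves with CGS21680, because a single saturating dose can conceal lost potency. Divide the tagged EC50 by the untagged EC50. Proceed if the ratio is near one, within clonal variation, and the maxima are comparable.
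4. Solubilise membranes in 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 4:1 to 8:1. Clarify and dilute to 0.1–0.2%. Bind to IgG, release with TEV, bind to streptavidin and elute with biotin. Treat untransfected cells identically to identify background proteins.
5. Measure how much receptor reaches the surface. Even a well-behaved line yields immature, chaperone-bound receptor from the endoplasmic reticulum, so some partners will come from outside the responsive pool.

This guidance rests on the human receptor in one cell type, which makes step 3 essential for rat. For an unrelated receptor, compare both placements, and use a different design if its N-terminus is cleaved or binds ligand. Phosphorylation, ubiquitination and internalisation need their own checks.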